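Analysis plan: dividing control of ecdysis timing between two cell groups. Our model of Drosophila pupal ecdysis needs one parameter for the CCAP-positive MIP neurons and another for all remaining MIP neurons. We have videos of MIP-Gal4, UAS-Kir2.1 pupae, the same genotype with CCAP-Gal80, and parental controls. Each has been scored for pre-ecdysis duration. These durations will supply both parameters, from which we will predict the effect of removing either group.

The usual fit treats CCAP neurons as untouched in CCAP-Gal80 animals, but that line leaves MIP-Gal4 partly active in the ecdysis-initiating cells of abdominal neuromeres 1–4. Residual silencing could lengthen durations and distort both parameters. Before fitting, we will therefore add animals carrying Pburs-Gal80 or Burs-Gal80, made from co-expressed genes, which suppress this driver there. The model will count the bursicon-negative cells of neuromeres 8–9 as still silenced. Because the evidence is qualitative and larval, we will first confirm with UAS-mCD8-GFP that the spared cells are CCAP-positive and GFP-negative at ecdysis.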